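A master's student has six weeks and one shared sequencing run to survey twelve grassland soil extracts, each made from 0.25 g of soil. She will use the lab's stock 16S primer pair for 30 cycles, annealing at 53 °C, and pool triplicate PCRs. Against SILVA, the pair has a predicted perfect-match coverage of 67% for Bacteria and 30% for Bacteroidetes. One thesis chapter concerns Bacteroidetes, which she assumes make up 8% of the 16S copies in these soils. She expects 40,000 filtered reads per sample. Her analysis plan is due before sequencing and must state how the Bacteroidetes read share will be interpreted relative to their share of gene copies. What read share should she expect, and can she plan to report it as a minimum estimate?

We can start with the tempting calculation. If only perfect matches amplified, and her soils resembled the database, her assumed 8% would become 8% × 0.30/0.67, or about 3.6%. We divide by 0.67 because other bacteria drop out too. That would be roughly 1,400 of 40,000 reads, so depth is no obstacle. Pooling triplicates reduces random PCR variation, although it leaves systematic bias intact.

But does her tube behave like that database search? The search rejects a sequence for a single mismatch anywhere. At a fairly permissive 53 °C, a mismatch in the middle or near the 5′ end often still primes, and subsequent copies carry the primer's own sequence. A mismatch at the 3′ end can be far more damaging. We have not been told which kind these are, so the unmatched 70% could amplify almost normally or hardly at all.

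SILVA also counts database entries, including many from guts and water, whereas her extracts weight soil lineages by their abundance. Her dominant Bacteroidetes could fall mostly inside or mostly outside the matching 30%. We therefore cannot use that figure as a recovery rate.

Could we at least keep the direction and call the result a minimum? That requires Bacteroidetes to be recovered no more efficiently than the rest of the community. Underrepresentation is a real risk, but reads are proportions. If her Bacteroidetes amplify well while other abundant groups do not, their share will be inflated. Relative to the soil itself, extraction could also favour them over cells that are harder to lyse.

So we can be confident that these figures justify neither a forecast of 3.6% nor a lower bound. A share near the true one, whether or not that is 8%, remains quite plausible. Before using her only run, she should inspect mismatch positions in the common soil Bacteroidetes families, and change primers if they cluster at the 3′ end. Her plan should report the result as a primer-dependent relative read abundance, compared across the twelve soils, with an unmeasured bias relative to gene copies.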